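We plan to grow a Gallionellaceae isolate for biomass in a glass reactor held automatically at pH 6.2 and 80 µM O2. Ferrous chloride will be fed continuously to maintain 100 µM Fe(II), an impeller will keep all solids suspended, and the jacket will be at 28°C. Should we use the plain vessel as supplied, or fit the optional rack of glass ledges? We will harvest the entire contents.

**Best answer:** People will warn that chemical oxidation will exhaust your Fe(II), but the feed replaces it.

A more interesting issue is that your cells make their own ballast. That can carry an organism out of the conditions provided for it, if there is both a chance to settle and a different environment at the bottom. Still tubes over flat FeS plugs have both. Iron oxidizers there probably ride their oxides down to a surface with almost no oxygen, which is the reason for giving them an FeS-free shelf.

Your impeller prevents settling, and you have no FeS floor consuming oxygen. Cells and oxides keep circulating through the liquid that your probes control, so ledges would have nothing to rescue them from. Use the plain vessel, run it at your stated set points, and drain the whole suspension at harvest.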